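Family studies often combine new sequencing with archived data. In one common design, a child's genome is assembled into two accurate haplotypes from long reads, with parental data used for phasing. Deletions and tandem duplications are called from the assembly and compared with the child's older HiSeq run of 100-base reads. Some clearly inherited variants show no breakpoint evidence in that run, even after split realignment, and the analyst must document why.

The customary procedure is to overlap the missed variants with a repeat annotation and declare the matches invisible to short reads. However, lying in a repeat does not make a junction identical to the reference. Most unsupported human duplications, and a substantial minority of deletions, have distinguishable junctions.

Extract each isolated allele with 2 kb on either side, and confirm that at least three long reads span it closely without residual variants. Then obtain two quantities. Expected support is the proportion of breakpoint-crossing 100-base windows whose alignment improves when that variant alone is written into the reference. Clean coverage is the number of archived reads crossing the allele's breakpoint with no mismatch or indel.

Cross-tabulate them by variant type. Expected support under 0.3 marks an uninformative junction, whatever its coverage. Values from 0.5 upward indicate poor sequencing when clean coverage falls far short of that at supported variants of the same zygosity.

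Proportions may vary between chemistries, so check by simulating reads from the child's assembly at the archived length and depth. Poorly sequenced, distinctive junctions should then acquire support.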